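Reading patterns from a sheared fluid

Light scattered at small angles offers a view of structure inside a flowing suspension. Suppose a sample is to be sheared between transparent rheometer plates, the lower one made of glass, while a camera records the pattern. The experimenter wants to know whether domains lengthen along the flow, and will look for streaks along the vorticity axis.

The instrument alone can draw these streaks, possibly through dust or imperfections in the glass, and crossed polarizers are no safeguard. They can come and go with lower-plate rotation, escaping a lone background image. Before loading, therefore, photograph a full revolution at the measurement's optical settings. If streaks show, try cleaning or a clear plate position, and check again. Those remaining can be masked before azimuthal analysis, which sacrifices real signal in the same sectors. Accept streaks as structure when the blanks are clean and the response to shear repeats after cleaning and reloading.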